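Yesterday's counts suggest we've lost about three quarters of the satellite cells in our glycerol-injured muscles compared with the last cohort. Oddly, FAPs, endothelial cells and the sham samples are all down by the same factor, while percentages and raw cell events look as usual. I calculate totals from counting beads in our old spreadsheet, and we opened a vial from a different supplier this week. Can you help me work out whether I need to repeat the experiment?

You probably don't need to repeat it. The same drop in every population, including shams, with normal raw cell events points to the bead calculation. Most likely the new beads are about four times as concentrated and the spreadsheet still holds the old value.

Total cells should equal cell events divided by bead events, multiplied by the number of beads added, then divided by the fraction of the digest in that tube. Get the concentration from the new vial or its lot certificate, check whether it is quoted per µL, per mL or per aliquot, and confirm the volume you added. Then compare raw bead events between cohorts. If they're up roughly fourfold for a similar acquired volume, and the labels explain that, update the spreadsheet and you're done.

If the labels don't explain it, look at the bead gate, since the new beads may sit elsewhere and the old gate could be collecting debris or cells. If bead events are unchanged, look for an altered dilution factor or formula. Failing that, vortex the new beads well and count them on a haemocytometer or against the old ones, then correct using the measured concentration.

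Even if the bead number can't be recovered, your percentages remain valid. Add bead lot and concentration as required entries for each run.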